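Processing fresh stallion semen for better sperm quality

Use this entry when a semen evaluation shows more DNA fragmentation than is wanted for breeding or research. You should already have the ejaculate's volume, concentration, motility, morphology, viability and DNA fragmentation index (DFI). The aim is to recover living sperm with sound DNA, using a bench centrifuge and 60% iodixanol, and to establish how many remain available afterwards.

The essential boundary is 30% iodixanol (1.163 g/ml). Most good sperm are lighter than this, while dead and fragmented sperm tend to be heavier. Both float on 40%, so a plain 20%/40% gradient pools them. Loading semen within the 40% layer should do the same.

1. Reserve some starting semen as your reference.
2. Mix stock with isotonic buffer at 2:1 for the 40% cushion and 1:2 for the 20% top layer.
3. Dilute gel-free semen 1:1 with warm extender, then mix that suspension 1:1 with stock. The cells are now in 30%, where the two populations will travel apart.
4. In a 15 ml tube, layer 2 ml of 40%, 2 ml of semen mixture and 2 ml of 20%. Work gently to preserve the interfaces.
5. Spin at 1,000 × g for 20 minutes at room temperature to form the bands.
6. Remove the surface band. Its DFI is low, but its sperm are mostly malformed.
7. Collect the 20%/30% interface, which holds the good sperm. Stay clear of the band on the cushion, where damaged cells gather.
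8. Calculate recovery as band volume times concentration, divided by total sperm loaded. Expect roughly half, or nearer a fifth from heavily fragmented semen, which may call for low-dose deep intrauterine insemination.
9. On a practice ejaculate, compare DFI, viability, motility and morphology in every band with the reference. Damage should be concentrated in the lowest band.
10. If few sperm are needed, consider a 25% top layer, which trades yield for better progressive motility. Simply spinning extended semen over 30% and collecting above it also lowers DFI, but should not be expected to improve morphology or progressive motility.

Supporting evidence is thin, so keep step 9. Pregnancy rates, frozen semen and whole-ejaculate processing remain untested.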